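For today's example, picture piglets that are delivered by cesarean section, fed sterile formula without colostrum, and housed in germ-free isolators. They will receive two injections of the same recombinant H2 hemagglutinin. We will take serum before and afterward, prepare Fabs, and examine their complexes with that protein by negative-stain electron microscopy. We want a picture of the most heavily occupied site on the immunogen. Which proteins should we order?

We need only the H2. Let us think about when the answer would be different. Adults come to an H2 vaccine with memories of H1, and afterward their serum Fabs can turn up at a new site on H1 that goes undetected on H2. The evidence amounts to one epitope from one person. Still, when we want an inventory of what was boosted in such people, we map on the older antigen too.

Now look at how these piglets live. They have had no influenza infection and no maternal antibody from colostrum. Their only hemagglutinin is the one we inject, so there is no response to an older strain to recall, and no earlier antigen to put on a grid. Notice also what we are asking for. The most heavily occupied site on H2 is something we observe directly on H2, and a scarce Fab at the edge of detection would not change that answer.

So we incubate the Fabs from both bleeds with H2, purify and stain the complexes, classify the particles, and reconstruct the dominant site.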